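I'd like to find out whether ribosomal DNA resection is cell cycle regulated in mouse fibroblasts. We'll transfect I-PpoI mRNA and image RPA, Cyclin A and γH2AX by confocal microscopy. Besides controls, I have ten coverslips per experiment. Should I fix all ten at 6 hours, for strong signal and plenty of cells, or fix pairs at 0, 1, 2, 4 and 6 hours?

Your first design leaves the whole development of the response unobserved. Any distinction that exists for only part of that time can be gone when you look, however many cells you count.

Immunologists run into this when they dye resident lung macrophages. During allergen challenge, another cell type briefly picks up the dye, possibly by eating labelled cells, so checks at the start and finish make the label seem more specific than it is.

Your error would go the other way, making a selective response seem general. In human cells given this mRNA, nucleolar RPA is nearly exclusive to S/G2 through 2 hours. G1 cells acquire it from roughly 4 hours, perhaps because the enzyme keeps reopening repaired sites. I suspect that mouse cells could converge too, in which case ten late coverslips would agree beautifully and still understate the regulation.

Take the pairs, which will also test that suspicion. Set your threshold with catalytically inactive nuclease, and plot the RPA-positive share of damaged cells for each stage. Base your answer on the first time when γH2AX is clear in both and S/G2 RPA exceeds background. That may be 1 to 2 hours, but let your fibroblasts decide. If G1 rises afterwards, describe it separately as a response to prolonged exposure.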